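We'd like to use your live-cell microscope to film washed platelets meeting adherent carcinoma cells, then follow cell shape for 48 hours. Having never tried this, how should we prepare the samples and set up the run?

Plan a short pilot first. Seed cells the day before in a glass-bottom multiwell dish, aiming for 30 to 40% confluence, with buffer-only and 5 ng/mL TGF-β controls. Bring freshly washed platelets at room temperature, labelled with a CellTracker dye if needed.

Equilibrate for an hour at 37 °C with humidified 5% CO2, using low-serum medium. Record a baseline, then gently add about 100 platelets per cell on the stage, straight from their buffer, since medium calcium may activate them early. If only TGF-β works, try titrating EGTA up to the medium's calcium concentration, with EGTA-only controls because chelation itself alters aggregation and cell shape.

Film contact at 40x every 15 to 30 seconds for an hour, then switch to 20x phase contrast every 10 to 15 minutes, with autofocus and several positions per well. Keep fluorescence exposures minimal.

If platelets obscure cell outlines, rinse gently after a few hours. Fill spare wells with water, since evaporation easily spoils long runs.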